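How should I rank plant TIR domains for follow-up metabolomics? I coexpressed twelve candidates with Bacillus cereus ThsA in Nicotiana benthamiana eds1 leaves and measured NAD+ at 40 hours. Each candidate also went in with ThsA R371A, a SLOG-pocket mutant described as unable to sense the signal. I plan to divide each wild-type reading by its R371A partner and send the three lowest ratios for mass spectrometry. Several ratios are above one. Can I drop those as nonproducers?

Keep them for now, because your denominator may be an active enzyme. The SLOG domain appears to restrain ThsA as well as sense signal. In these leaves, R371A alone can drain NAD+ and kill tissue, so a real producer could give a ratio of one or more.

First express R371A without a producer, beside unstimulated wild type, catalytically dead N112A, empty vector and constitutively active SARM1. Start at an OD600 of 0.4 per construct, balanced to 0.8 with empty vector. Measure NAD+ at 40 hours and score death on days five to six. If R371A depletes more than wild type at comparable protein levels, it is autoactive and your ratios should go. Other pocket substitutions can do the same.

Then rebuild the ranking. Dilute each candidate until it neither lowers NAD+ nor kills alone, even if that takes an OD below 0.01. Divide NAD+ for wild-type ThsA plus candidate by NAD+ for wild-type ThsA plus that candidate's catalytic-glutamate mutant at the same dose. Shortlist the reproducibly lowest ratios, remembering that they reflect activation at the doses you used.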